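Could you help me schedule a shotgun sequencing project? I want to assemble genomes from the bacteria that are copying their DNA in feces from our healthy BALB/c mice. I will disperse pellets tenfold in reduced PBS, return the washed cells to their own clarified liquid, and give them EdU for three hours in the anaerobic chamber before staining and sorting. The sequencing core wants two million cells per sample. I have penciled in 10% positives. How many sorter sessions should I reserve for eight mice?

Keeping cells in their own supernatant is the natural way to imitate the gut, but at this dilution expect essentially no labeling, which extra sorting cannot fix. Mix the supernatant 1:1 with reduced brain heart infusion (BHI) broth containing hemin, and incubate anaerobically with 20 µM EdU for three hours at 37°C. Evidence is limited, so pilot this beside pure broth, which should label similarly. Replace your 10% with the measured fraction, minus a clicked no-EdU background, then calculate time as cells needed ÷ (fraction × event rate × recovery). Your genomes will represent bacteria able to replicate in that medium.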